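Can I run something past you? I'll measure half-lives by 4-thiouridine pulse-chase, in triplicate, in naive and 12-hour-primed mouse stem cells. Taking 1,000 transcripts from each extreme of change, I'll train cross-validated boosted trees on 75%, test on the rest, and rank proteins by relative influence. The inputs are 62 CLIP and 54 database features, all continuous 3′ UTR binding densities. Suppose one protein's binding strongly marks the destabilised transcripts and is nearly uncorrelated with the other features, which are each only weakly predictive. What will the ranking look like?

That protein should come first by a wide margin, followed by a long tail of small scores whose order shifts between fits.

Relative influence adds up the improvement from every split on a feature, so I did wonder whether the score's own biases could distort this. It favours features with many possible split points, and it divides credit unpredictably among correlated ones. But your inputs are all continuous densities, so they have broadly comparable opportunities to split, and your protein has no correlated partner to share or take its credit. Chance splits will give the weak features a little influence, but with about 1,500 training transcripts, those gains will be small beside a strong real signal.

The trees will therefore choose that protein early and repeatedly, and its top rank will reflect how much the predictions really depend on it. Shuffling its values in the test set would cause much the largest drop in performance. You can read it as the dominant predictor of destabilisation on priming among your 116 features.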